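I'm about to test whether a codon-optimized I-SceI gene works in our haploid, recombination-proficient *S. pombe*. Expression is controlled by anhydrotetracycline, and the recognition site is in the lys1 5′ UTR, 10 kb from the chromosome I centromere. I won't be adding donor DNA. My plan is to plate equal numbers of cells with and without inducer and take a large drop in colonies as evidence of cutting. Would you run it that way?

Yes. Colony counts hide cutting when cells can survive the break, as nearly all do beside gal1, near a dispensable chromosome end. Your site is at lys1, with essential genes on both sides and no flanking direct repeats, so neither replacing the end nor annealing repeats can give a viable chromosome.

Use 9 μM anhydrotetracycline, include no-enzyme and no-site controls, and divide induced by uninduced counts. Roughly a quarter of cells can still form colonies, so don't demand a blank plate. Take a sharp drop that requires both enzyme and site as evidence that your gene works.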